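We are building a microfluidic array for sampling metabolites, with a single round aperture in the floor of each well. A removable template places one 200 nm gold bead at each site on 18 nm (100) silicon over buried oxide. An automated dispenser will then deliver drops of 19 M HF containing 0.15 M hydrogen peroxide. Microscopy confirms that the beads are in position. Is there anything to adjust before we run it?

Lower the peroxide to about 20 mM while keeping 19 M HF. Although your HF-rich mixture meets the bulk rule for straight pores, here the beads would wander from their sites, cutting narrow slits up to micrometers long. Oxide probably blocks their descent while surplus oxidant drives them sideways.

Dispense fresh water, 49% HF and 30% peroxide, mixed 160:320:1 by volume, and etch for about 60 seconds. Skin contact can kill, so take full HF precautions. Survey a spare array by SEM, and halve the peroxide again if slits appear.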